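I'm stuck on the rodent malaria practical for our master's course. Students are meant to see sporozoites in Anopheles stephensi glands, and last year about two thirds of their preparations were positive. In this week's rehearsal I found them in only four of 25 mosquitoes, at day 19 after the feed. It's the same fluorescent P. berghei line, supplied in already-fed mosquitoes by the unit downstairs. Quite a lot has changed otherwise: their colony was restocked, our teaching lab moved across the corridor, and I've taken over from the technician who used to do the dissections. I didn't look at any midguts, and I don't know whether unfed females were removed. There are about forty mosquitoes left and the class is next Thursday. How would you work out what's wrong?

I'd first suspect warmth after the move, since P. berghei needs 19 to 21 °C. Put a logger beside the cage and keep it within that range.

Today, check ten mosquitoes' midguts and glands under fluorescence, with someone experienced from downstairs. Few or no oocysts suggest unfed females, a poor feed, early overheating or a less susceptible colony, so ask about sorting and their own counts. Stunted oocysts suggest heat, while plump ones with empty glands suggest delay, so retry in three days. If your colleague finds sporozoites you miss, practise the dissection together.

Request spare infected mosquitoes now, because a new feed needs about three weeks. For class, chill mosquitoes and select those with fluorescent thoraces, sharing positives between groups. Keep fixed glands as a fallback.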